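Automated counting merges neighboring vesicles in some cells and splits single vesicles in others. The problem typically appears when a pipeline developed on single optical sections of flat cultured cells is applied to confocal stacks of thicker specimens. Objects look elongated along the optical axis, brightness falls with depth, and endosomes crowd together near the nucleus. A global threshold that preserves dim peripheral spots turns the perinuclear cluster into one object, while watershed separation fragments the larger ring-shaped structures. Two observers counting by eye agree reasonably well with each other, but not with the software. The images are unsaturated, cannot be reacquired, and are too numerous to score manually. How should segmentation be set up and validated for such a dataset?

Segment in 3D, treating small spots and large rings separately. Enter the true voxel dimensions, correct depth attenuation using cytoplasmic background, and deconvolve if sampling allows. Detect spots with a multiscale Laplacian of Gaussian filter, about two to three times wider axially. Find rings with a pixel classifier such as ilastik, fill them, and give each one watershed seed, suppressing spot detections inside.

Have both observers independently annotate about 20 cropped volumes spanning depth, crowding and conditions. Tune on half, freeze the settings, and test on the rest, taken from different specimens. Score misses, false detections, splits and merges separately, since they cancel in total counts, and aim to match agreement between observers.

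Where even observers cannot resolve the perinuclear cluster, report its volume and share of cellular fluorescence.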